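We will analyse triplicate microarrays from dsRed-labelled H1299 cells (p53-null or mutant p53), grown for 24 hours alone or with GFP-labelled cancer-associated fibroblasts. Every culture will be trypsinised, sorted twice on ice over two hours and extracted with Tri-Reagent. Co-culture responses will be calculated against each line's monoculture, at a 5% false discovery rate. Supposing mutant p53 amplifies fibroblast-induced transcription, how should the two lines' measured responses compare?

I picture an H1299 cell that has spent 24 hours beside fibroblasts, accumulating transcripts in response to their signals. It then gets a few minutes of warm trypsin, loses its contacts and is chilled. During the next two hours it passes through the sorter twice, with a brief pulse of pressure and shear each time, before Tri-Reagent stops everything.

Would it mount a stress response large enough to distort the comparison? It could start making FOS, JUN or EGR1 transcripts during trypsinisation. On ice, though, transcription nearly stops, so the sorter may trigger signalling but the cell has little opportunity to turn that into RNA without rewarming. Its monoculture counterpart also goes through the same handling, and each line is compared with its own baseline. To mislead me, the stress would have to depend on both co-culture and p53 status, and rival a day's accumulated response. I can imagine that for a few immediate-early genes, but hardly across the programme.

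I also wonder whether the cell forgets the fibroblasts while it waits. Two hours at 37 °C would erase some short-lived messages, but cold slows decay along with synthesis, so its RNA should remain close to what it held at harvest. Could it drag a fibroblast along and appear to express stromal genes? Two rounds of selecting red, GFP-negative cells should make that contribution very small.

I therefore expect the measured responses to reflect the biology. If mutant p53 amplifies fibroblast-induced transcription, the mutant line should show larger co-culture versus monoculture fold changes in a substantially overlapping set of genes, and probably more genes passing the 5% false discovery rate, while the null line responds more weakly. I would establish the amplification from the genotype-by-co-culture interaction, since list lengths alone do not measure it, and keep the harvesting procedure as planned.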